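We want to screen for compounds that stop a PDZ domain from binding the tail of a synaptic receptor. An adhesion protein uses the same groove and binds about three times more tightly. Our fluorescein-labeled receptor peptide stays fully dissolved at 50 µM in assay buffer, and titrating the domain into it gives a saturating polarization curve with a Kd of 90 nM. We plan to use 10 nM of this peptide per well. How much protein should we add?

Polarization rises when a labeled peptide binds protein and tumbles more slowly, so the signal follows the bound fraction, f. Equilibrium requires free protein equal to Kd × f/(1 − f). Adding bound protein gives the total, P = Kd × f/(1 − f) + f × L, where L is total tracer.

Weak binding makes P costly, and insolubility spoils the reading. Either would favor labeling a tighter partner from the same groove. Your labeled peptide is soluble and binds at 90 nM, so keep it. For half binding, add 90 + 5 = 95 nM protein.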